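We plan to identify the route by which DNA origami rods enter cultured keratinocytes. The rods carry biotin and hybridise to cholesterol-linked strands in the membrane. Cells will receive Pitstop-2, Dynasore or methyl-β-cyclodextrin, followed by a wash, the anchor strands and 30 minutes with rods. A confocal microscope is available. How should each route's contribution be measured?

Each drug is present before two successive events, attachment and entry, but is meant to report on only one. When a reagent alters a second process feeding the outcome, the two effects are read as one. Enzymologists meet this with valinomycin, which should speed a charge-moving enzyme by relieving the voltage across a membrane, but can also inhibit it directly and hide the acceleration.

Here the unintended action would be on attachment. Losing it would exaggerate the expected effect, so a minor route could appear dominant.

With DNA nanospheres on endothelial cells, these pretreatments lower both binding and uptake despite synthetic anchoring, for reasons not established. For rods on keratinocytes this is a suspicion, so allow for both to fall and test it. Saturate surface rods on fixed cells with one streptavidin colour, then permeabilise and apply a second. Calculate treated-to-vehicle ratios for the surface, S, and the interior, I. If I is well below S, entry is probably impaired. If they are similar, binding loss could suffice. Before naming a route, measure binding at 4 °C and repeat with another attachment chemistry, particularly for cyclodextrin, which may disturb cholesterol anchoring.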